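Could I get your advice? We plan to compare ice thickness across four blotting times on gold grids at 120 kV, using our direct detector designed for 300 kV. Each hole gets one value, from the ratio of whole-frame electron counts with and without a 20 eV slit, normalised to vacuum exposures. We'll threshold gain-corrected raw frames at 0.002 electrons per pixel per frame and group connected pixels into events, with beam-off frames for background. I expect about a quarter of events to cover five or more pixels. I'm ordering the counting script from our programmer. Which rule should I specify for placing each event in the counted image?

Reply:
Your large events make sense, because 120 kV electrons deposit more energy and scatter more widely in the sensor than the 300 kV electrons it was built for. The brightest pixel or the centroid may then lie some way from the entry point. That is why placement rules matter for high-resolution imaging. Your measurement, however, sums the entire frame, and an event contributes one count wherever you put it. Only something that changes the number of events can affect your ratio.

Merging of neighbouring events could do that. If two electrons join whenever the second lands within an area of roughly 25 pixels around the first, your rate of 0.002 loses about 2.5% of counts. Most of that loss is shared by the exposures with and without the slit. If the slit removes a fifth of the electrons, the remaining error in the ratio is about half a percent, or around 2% in thickness. It varies smoothly with thickness and would not reorder your blotting times.

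A long track could also break into two events, or a faint one could miss the threshold. But electrons that have lost tens of electronvolts out of 120,000 look the same to the sensor as those that have lost none. Splitting and missed detections therefore scale both counts alike and cancel, with your vacuum normalisation covering any fixed difference between slit settings.

False events from noise or hot pixels would add to both totals and pull the ratio towards one. Your beam-off frames already measure that contribution, and moving those events to different pixels would do nothing to it.

I would ask your programmer to add exactly one count per connected event, whatever its size, at the pixel nearest its unweighted centroid. It is simple and available in ordinary image libraries, and I am very sure that a more elaborate placement rule would give you the same thickness values.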